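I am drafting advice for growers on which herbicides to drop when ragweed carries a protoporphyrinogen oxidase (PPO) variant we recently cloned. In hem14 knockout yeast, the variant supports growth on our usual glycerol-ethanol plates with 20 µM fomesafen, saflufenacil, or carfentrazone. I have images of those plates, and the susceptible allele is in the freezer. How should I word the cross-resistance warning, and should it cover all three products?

Hold the warning and thaw the susceptible allele, because it might grow on those plates too. Stopping yeast can take a dose hundreds of times above the enzyme IC50, at a pH suited to the particular herbicide.

Pour media at pH 3 and pH 6, adding acid after the sterilized agar cools. On both, expose the susceptible strain to a doubling series of each product. Saflufenacil is likeliest to work around 500 µM at pH 3. Carfentrazone performs worse in acid, so look around 100 µM at pH 6. Neither figure is a proven optimum, so let near-complete inhibition of your strain decide. Then retest both alleles together in about four biological replicates, alongside herbicide-free plates matched for pH and DMSO.

Take special care with fomesafen. It can kill plants while leaving yeast with susceptible PPO unharmed at either pH, so you could be telling growers to abandon a useful product. If both strains grow, the question remains open.

Base the final advice on whole-plant dose responses, because plate concentrations do not translate into field resistance.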